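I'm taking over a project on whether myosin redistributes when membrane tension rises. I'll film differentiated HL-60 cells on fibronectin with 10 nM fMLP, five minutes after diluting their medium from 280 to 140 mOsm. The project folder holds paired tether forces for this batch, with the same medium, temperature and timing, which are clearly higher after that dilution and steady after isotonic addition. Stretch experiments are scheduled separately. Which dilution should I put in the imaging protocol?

The paired forces come from my own cells under my exact conditions, and they rise. That settles the dose.

The trouble comes when people assume that added water means added tension. Adherent, stimulated HL-60 cells can stay polarized at 140 mOsm with no detectable force gain, while 70 mOsm raises force and ends polarity. Labs differ on this, so local measurements decide, and I already have them.

I'll add one volume of water, hold fMLP at 10 nM, and film myosin at five minutes as planned.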